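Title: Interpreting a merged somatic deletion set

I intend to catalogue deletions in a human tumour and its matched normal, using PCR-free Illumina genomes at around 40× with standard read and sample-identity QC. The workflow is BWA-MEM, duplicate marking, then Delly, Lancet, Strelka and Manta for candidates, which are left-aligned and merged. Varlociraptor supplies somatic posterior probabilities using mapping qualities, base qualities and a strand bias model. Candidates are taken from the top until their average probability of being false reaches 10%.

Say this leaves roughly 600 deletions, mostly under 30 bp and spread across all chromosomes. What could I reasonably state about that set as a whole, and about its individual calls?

Averaging the probabilities of being false gives the expected false fraction, provided those probabilities are reasonably calibrated. Could approximate quality scores make them badly overconfident? That would require many artefacts with several convincing tumour reads and none in the normal. PCR-free libraries minimise amplification slippage, systematic mismapping usually affects the normal too, and Varlociraptor realigns reads and models strand bias. Modest score errors should therefore mostly reshuffle borderline calls.

You can report about 600 somatic deletions at an estimated 10% false discovery rate, meaning roughly 540 real and 60 false. Each call carries its own posterior: the highest ranked are near certain, while the last admitted fall below 90% and are the likeliest errors.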